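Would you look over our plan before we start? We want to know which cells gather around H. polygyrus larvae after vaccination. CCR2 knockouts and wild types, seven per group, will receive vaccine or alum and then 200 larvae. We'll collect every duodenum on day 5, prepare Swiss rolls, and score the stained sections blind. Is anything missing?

You are combining a tissue-invading parasite with a weakened response to injury, so I checked whether any group might be lost before sampling. Such losses leave either a gap or a biased handful of survivors. In experiments ending with adult worm counts, unvaccinated CCR2 knockouts can die with intestinal bleeding, even though their vaccinated counterparts do well.

Those deaths come on days 7–9, when larvae break back into the lumen. All your tissue is collected on day 5, with the larvae still in the wall, so no mouse reaches that stage. It is also an appropriate time to see the cells surrounding them.

Go ahead with all four groups, the full dose and your normal welfare checks. Compare the scores by genotype and vaccination, including their interaction, with the mouse as the unit.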